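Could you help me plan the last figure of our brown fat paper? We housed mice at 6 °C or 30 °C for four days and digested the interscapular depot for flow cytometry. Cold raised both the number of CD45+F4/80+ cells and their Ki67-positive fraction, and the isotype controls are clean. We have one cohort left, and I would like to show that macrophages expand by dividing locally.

Use that cohort to identify the dividing cells. F4/80 also stains monocyte-derived dendritic cells, which expand in cold brown fat. Macrophages may be arriving from blood while dendritic cells supply most of your Ki67. Isotypes cannot expose this, because the staining is real.

1. Give a two-hour EdU pulse on day three or four at both temperatures.
2. Exclude eosinophils and monocytes, then define macrophages as CD64+MerTK+.
3. Find CD11c+MHCII+ dendritic cells among the remainder, adding CD11b and CD209a for the monocyte-derived subset.
4. Record each subset's count per depot, share of the F4/80+ gate (w) and labelled fraction (p). The pooled fraction is P = Σ(w × p), and each subset supplies w × p / P of the signal.
5. Back-gate EdU+ events onto the identity markers.

Claim macrophage proliferation only if labelling still rises with dendritic cells removed. The case for dendritic cells rests on limited transcript evidence, so let this panel decide. Meanwhile, label both your counts and your Ki67 plots "F4/80+ myeloid cells".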